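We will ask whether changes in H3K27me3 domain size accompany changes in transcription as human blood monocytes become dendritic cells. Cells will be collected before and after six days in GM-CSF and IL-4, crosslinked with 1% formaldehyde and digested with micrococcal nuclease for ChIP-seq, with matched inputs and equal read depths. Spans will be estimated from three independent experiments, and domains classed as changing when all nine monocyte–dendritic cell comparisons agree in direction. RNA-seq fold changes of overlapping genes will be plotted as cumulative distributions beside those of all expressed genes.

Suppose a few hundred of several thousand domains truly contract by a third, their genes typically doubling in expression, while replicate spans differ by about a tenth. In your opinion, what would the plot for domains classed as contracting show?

I first want to know how many unchanged domains would pass the filter. All nine comparisons agree only when all three dendritic cell spans fall below all three monocyte spans, which happens by chance one time in twenty. With, say, 4,000 stable domains, that admits about 200. A true contraction of a third is roughly three times the replicate scatter, so perhaps 270 of 300 real ones would pass. The class would thus be a little over half genuine.

Could the false entries manufacture a link with expression? Their genes would need to be systematically induced, and I see little reason for random boundary errors to select induced genes. Noisy domains might hold weakly expressed genes with erratic fold changes, but those would mainly broaden the curve, and would enter the expanding class equally often. I expect dilution of the real effect.

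From the cell's side, a monocyte experiences isolation, temperature changes and contact with plastic, which can induce early response genes within minutes. Broad H3K27me3 domains turn over much more slowly in these essentially nondividing cells, and formaldehyde stops remodelling before digestion. Handling could distort some fold changes, but is unlikely to shift hundreds of domain-associated genes together.

I would expect the curve for contracting domains to lie clearly to the right of that for all expressed genes, with fold change plotted as dendritic cell over monocyte. The median shift would be roughly 0.5 to 0.7 log2 units, or about 1.5-fold, short of a full doubling because stable domains are mixed in. The plot would correctly show that contraction accompanies increased expression, although any individual domain call would be much less secure.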